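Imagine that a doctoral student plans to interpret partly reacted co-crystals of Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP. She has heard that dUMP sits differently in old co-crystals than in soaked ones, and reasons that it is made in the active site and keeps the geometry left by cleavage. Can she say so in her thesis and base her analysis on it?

Question 1: What can she state outright?

Partly reacted crystals of this pair have an additional peak a bond's length from the α-phosphorus. The dUMP in fully aged co-crystals supplies an oxygen at that position. Soaked dUMP, with its phosphate turned and moved roughly 1.5 Å, leaves it vacant.

Question 2: Can she state that the pose survives from cleavage?

She can offer that only as a possible explanation. Conditions in the aged drop might instead impose the pose wherever the dUMP was made. Nor does the pose demonstrate an intermediate that later relaxes into the soaked position.

Question 3: What should she build on?

She should build on the coordinates, which work as a reference under either explanation. She should grow matching co-crystals, leave them beyond 4 days until the β- and γ-phosphates are absent from omit maps, and superpose the result. Before entertaining a pentacovalent species, she should fit substrate at the leaving group's occupancy, q, and this product at 1 − q, and present that mixture as her working model.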